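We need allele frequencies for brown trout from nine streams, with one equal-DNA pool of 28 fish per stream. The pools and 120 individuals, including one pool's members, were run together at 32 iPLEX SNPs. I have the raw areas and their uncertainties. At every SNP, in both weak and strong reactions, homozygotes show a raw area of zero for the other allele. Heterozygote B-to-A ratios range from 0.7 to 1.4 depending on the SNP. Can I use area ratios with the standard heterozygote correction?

Yes, that suits your data. It becomes unreliable when absent alleles pick up background area, scattering homozygotes inward and moving their means away from 0 and 1. That is when it helps to subtract each area's uncertainty and calibrate on all three genotype means. Your homozygotes have no area for the other allele even in weak reactions, so they already sit at the endpoints. Subtraction has nothing to tighten and could remove a faint real peak from a pool.

For each SNP, calculate k as the mean of area_B/area_A across called heterozygotes. Exclude failed reactions, using the uncertainties for ordinary quality control. Then estimate each pool's B frequency as area_B/(area_B + k × area_A). This handles the unequal allele response you describe, returning about 0.5 for a typical heterozygote while leaving 0 and 1 in place.

Flag SNPs with few heterozygotes, since k will be imprecise there. Before comparing streams, check the pool whose members you typed against their counted alleles, and remember that sampling only 28 fish adds uncertainty of its own.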